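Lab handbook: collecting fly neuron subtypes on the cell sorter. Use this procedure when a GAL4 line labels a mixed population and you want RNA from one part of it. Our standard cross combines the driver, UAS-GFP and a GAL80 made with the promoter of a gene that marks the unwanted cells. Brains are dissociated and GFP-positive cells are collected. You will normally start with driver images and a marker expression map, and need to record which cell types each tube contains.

1. Note the driver's brightness and the native marker protein in each group. Treat bright, marker-positive cells as possible contaminants, because GAL80 inhibits by binding GAL4 and may be in short supply.
2. Before sorting, image intact brains of the exact genotype and copy number beside siblings lacking GAL80. This is the essential step, because subtracting the marker map can overestimate removal, and the sorter will collect any cell that stays green.
3. Co-stain for cell identity, since GFP alone cannot show whether a remaining cell is wanted.
4. Inspect projections as well as cell bodies. Small changes in counts are unreliable, and dissociation destroys the fibres that help distinguish subtypes.
5. If unwanted cells persist, add a second GAL80 copy or a GAL80 specific to them, then image again. The extra dose is not guaranteed to work.
6. Label each tube with the cell types actually seen. Otherwise, transcripts from escaping cells will be credited to your target.
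7. Repeat the check whenever the driver, insertion or dosage changes, because repression belongs to the particular pairing.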